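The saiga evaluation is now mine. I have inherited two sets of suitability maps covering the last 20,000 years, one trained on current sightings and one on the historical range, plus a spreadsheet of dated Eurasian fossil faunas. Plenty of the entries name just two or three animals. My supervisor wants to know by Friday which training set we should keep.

My instinct is to drop the sparse faunas, but that also moves the test geographically. If rich faunas, saiga or no saiga, sit mainly on predicted-suitable ground, I could lose specificity, AUC and true skill statistic while gaining sensitivity and precision from unchanged maps. That tendency is only provisional, so I will lock thresholds on modern data and compare rich and poor sites' predicted-suitable shares, separately for presences and absences. Then I will score minimum richness from one towards ten, while both classes last. Friday's answer depends on whether one training set keeps leading.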